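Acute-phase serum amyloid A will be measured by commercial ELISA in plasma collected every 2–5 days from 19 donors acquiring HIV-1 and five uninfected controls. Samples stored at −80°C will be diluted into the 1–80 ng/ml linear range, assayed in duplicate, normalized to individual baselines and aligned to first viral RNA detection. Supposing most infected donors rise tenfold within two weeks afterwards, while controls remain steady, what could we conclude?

Your ELISA responds to antibody-accessible SAA1 and SAA2, proteins made mainly by the liver in response to IL-1, IL-6 and TNF. So the first question is whether anything besides more SAA could give ten times the signal. SAA travels largely on HDL, which can mask epitopes, and plasma composition shifts during infection. But baseline concentrations are typically a few micrograms per millilitre, so you will be diluting roughly a hundredfold, and further at the peak. That greatly weakens interference from heterophilic antibodies and other plasma components. Modest differences in recovery could alter the exact ratio, but are very unlikely to manufacture a tenfold rise within the linear range. Agreement between two dilutions of a peak sample would be sufficient reassurance.

The second question is what you would see if HIV provoked no SAA response at all. Colds, injuries and other infections would still produce occasional spikes, but these should be scattered in time and could occur in controls too. Five controls give only a rough picture of that background, so the stronger evidence is the clustering of rises after each donor's own first positive RNA result. An infection acquired alongside HIV might explain a few donors, but is an unlikely explanation for most of 19. Repeated bleeding or frozen storage would not readily produce that alignment either.

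You could therefore conclude that early HIV-1 infection is commonly accompanied by a substantial systemic acute-phase response, with plasma SAA rising about tenfold within two weeks of detectable viraemia. The timing is resolved only to the 2–5 day sampling interval, brief peaks may be underestimated, and day zero marks RNA detection, which comes some time after transmission. The result would not show that SAA is specific to HIV, that the virus induces it directly, or that it restrains replication, but the rise itself would be credible.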